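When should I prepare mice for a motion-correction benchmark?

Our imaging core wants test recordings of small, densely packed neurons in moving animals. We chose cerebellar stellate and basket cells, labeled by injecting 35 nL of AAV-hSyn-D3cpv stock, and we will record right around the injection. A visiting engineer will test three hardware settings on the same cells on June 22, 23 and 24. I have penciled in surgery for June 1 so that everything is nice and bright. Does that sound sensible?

Best answer: Move the injection to June 17. These interneurons are bright by days 3–4, but may stay usable only until about day 6, or day 12 with mannitol. Their axons bleb and the cells die a few days later, so a June 1 injection could leave your engineer little to record.

Count injection as day 0 and aim to finish by day 5 without mannitol or day 10 with it. The latest start is deadline − (sessions − 1) × spacing, which gives you day 3 or day 8. Day 3 leaves no margin, so get approval for intraperitoneal 15% mannitol, 30 mL/kg, 15 minutes before the virus. June 17 then puts your sessions on days 5–7. Do the handling beforehand, allow three days of recovery, and practice head fixation on days 3–4 if the mice are well.

The evidence is limited, so pilot your batch now with stacks every two to three days from day 3. Finish two to three days before beading, swelling or cell loss first appears. Brightness alone will not tell you that a cell is healthy.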